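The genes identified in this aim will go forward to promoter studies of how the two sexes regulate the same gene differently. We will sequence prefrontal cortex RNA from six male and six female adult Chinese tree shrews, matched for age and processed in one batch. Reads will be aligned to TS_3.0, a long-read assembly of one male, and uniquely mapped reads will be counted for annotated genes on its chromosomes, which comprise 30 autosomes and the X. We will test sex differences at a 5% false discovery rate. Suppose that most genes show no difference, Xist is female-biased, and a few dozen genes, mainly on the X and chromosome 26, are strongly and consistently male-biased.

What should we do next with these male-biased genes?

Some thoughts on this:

A few dozen strongly male-biased genes could be real, but could they be noise? With six animals per sex, a 5% false discovery rate allows a few mistakes, yet chance would hardly make them large, consistent and concentrated on two chromosomes. Age and batch are controlled, and female-biased Xist supports the sample labels.

Could hormones or X dosage explain them? Fluctuating hormones should affect targets scattered across the genome, with variation between animals. Escape from X inactivation usually raises expression in females. Neither readily predicts this pattern.

So what is in a male cell that a female cell lacks? It transcribes a Y chromosome, and the counting reference has no Y. Those reads still reach the aligner. Many Y genes retain similar partners on the X, so a read deprived of its true destination can land on the partner. Would unique mapping prevent that? No, because with the Y absent, the wrong location may be the only match. Males then get the sum of two genes while females get one, consistently in every animal.

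Why chromosome 26, then? Sequences move and duplicate between chromosomes during evolution, so it could carry relatives of Y genes. Alternatively, because the assembled animal was male, Y sequence could have been joined to it by mistake. I cannot distinguish these from expression counts, although a contiguous block with almost no female reads would suggest misplacement. Either way, promoter experiments could end up studying a sequence that females lack, or one that never produced the extra transcripts.

I would hold the promoter studies, because I think it very likely that many of these hits are Y transcripts counted under other names. First, recount against a reference supplemented with Y transcripts assembled from the male reads, separating copies by their male-only variants. Second, check the candidates in male and female genomic DNA, especially those on chromosome 26. Only genes present in both sexes that remain male-biased after reassignment should go forward.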